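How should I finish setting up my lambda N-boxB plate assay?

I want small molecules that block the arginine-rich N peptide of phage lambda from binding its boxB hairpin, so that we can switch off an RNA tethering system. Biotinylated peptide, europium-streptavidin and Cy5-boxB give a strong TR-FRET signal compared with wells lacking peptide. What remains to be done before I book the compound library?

Most people would titrate everything for maximum signal over the blank. Hold off, because that blank cannot tell you whether an inhibitor could lower the signal. With the comparable Tat-TAR pair, streptavidin detection can be bright yet largely nonspecific, so real inhibitors look inactive.

Measure the 665/615 nm emission ratio in these conditions first:

1. Substitute Cy5-boxB with a disrupted recognition loop. The ratio should fall toward the blank.
2. Substitute tagged peptide with its key arginines replaced. The ratio should fall again.
3. Titrate in each unlabeled wild-type partner. Both should compete.
4. Add the unlabeled mutants instead. Neither should compete.

If your assay fails, try N-terminally FLAG-tagged peptide, europium anti-FLAG and a minimal 5′-Cy5 hairpin, then repeat the checks. Moving biotin onto the RNA may leave the problem intact. Accept a dimmer assay if it responds properly, and only then optimize concentrations.

The evidence against streptavidin comes from one pair in one buffer. If your N-boxB reagents pass all four checks, keep them.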